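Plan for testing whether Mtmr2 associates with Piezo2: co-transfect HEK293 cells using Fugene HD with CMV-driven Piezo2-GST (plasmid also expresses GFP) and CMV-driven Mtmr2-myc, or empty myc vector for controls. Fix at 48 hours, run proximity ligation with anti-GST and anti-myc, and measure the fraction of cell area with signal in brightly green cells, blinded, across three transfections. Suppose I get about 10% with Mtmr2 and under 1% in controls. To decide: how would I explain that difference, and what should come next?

My first question is what the control could have shown. Proximity ligation needs both antibodies bound, and empty myc vector makes at most a tiny, unstable peptide. It should be nearly blank whether or not Mtmr2 associates with Piezo2.

Could crowding alone then give 10%? Bright green cells carry the most plasmid, and CMV-driven Mtmr2 might reach roughly 1 to 10 μM. That puts about 0.1 to 1 molecule within 35 nm of a given cytoplasmic point by chance. With abundant Piezo2 in the ER and plasma membrane, and each product appearing nearly a micrometre wide, only tens to a hundred successful events could cover a tenth of a cell. Chance proximity is therefore large enough to explain the whole difference.

I would read the result as showing that both proteins are expressed in overlapping space, with specific association still untested. Next I would repeat it with an unrelated cytosolic myc-tagged protein at matched anti-myc staining, and with an unrelated GST-tagged membrane protein replacing Piezo2, using less DNA. I expect appreciable signal from those pairs in bright cells. A clear excess over them, supported by co-immunoprecipitation or endogenous proximity ligation in sensory neurons with a knockout control, would support association.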